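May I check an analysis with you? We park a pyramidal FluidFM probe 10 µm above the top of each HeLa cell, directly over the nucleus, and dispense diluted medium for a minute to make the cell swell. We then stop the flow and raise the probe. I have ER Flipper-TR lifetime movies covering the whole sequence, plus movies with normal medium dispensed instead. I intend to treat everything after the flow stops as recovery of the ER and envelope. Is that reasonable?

That reading is sound. Removing a pyramid is a concern when it has been pressed deep into a nucleus, at roughly 50–150 nN, because its exit appears to strain the membranes again. Yours stays 10 µm clear of the cell, so there is no indentation to withdraw from. Keep your probe and proceed as intended.

First, draw separate ER and envelope regions, adjusting them as the cell changes size. Extract the long lifetime from a two-exponential reconvolution, holding the short component fixed within each frame.

Next, subtract each cell's value before dispensing. Subtract the corresponding change in your normal-medium controls as well, to account for flow and imaging drift.

Finally, set time zero at the end of dispensing and read off how long the corrected response takes to halve. You can fit an exponential with a plateau if the curve supports one. Report this as recovery from a local osmotic pulse, bearing in mind that it includes mixing of the medium and the cell's volume adjustment, and that the dye responds to lipid packing.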